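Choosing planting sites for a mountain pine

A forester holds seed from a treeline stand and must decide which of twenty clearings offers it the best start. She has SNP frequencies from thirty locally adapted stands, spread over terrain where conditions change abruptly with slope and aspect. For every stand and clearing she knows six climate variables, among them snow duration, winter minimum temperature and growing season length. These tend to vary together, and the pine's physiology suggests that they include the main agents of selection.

A few dozen populations carry little information about which of several correlated variables shifts an allele's frequency. Joint estimates are therefore noisy, which can harm rankings more than counting shared effects twice. Fit one latent factor mixed model per standardized variable, and stack the effects as columns of B, with L rows for SNPs. For environmental differences d between stand and clearing, calculate the geometric genomic offset, dᵀBᵀBd/L, and prefer low values. This advice rests on simulations, so check rankings against environmental distance and with each stand omitted.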